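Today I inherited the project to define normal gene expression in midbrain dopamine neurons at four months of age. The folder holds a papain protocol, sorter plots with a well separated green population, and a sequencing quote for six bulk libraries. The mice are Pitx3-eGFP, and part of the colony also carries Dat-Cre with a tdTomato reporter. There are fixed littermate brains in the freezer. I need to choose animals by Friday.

I should choose the mice with tdTomato. A tidy green population only tells me that cells express the Pitx3 reporter, and that includes Dat-low neurons, around half of which appear glutamatergic or GABAergic and lack dopamine machinery. The Dat-low group can swell from about 10% in place to 50% or more in the tube. Requiring GFP plus tdTomato after my live, nucleated singlet gates should remove most of it. I will record that this also sacrifices Th-positive, Dat-low neurons.

The frozen brains give me a baseline. I will section the whole midbrain, keeping the midline, and score the reporters, TH and Slc6a3. Then I will score the same markers in individual sorted cells, from both green-only gating and double gating.

With s as the sorted proportion and t the tissue proportion, relative recovery is [s/(1−s)]/[t/(1−t)]. If t were 0.1 and s were 0.5, that would be ninefold. Those values are too thinly supported to borrow as a correction. Should my own show severe losses, I will consider nuclei and repeat the comparison.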